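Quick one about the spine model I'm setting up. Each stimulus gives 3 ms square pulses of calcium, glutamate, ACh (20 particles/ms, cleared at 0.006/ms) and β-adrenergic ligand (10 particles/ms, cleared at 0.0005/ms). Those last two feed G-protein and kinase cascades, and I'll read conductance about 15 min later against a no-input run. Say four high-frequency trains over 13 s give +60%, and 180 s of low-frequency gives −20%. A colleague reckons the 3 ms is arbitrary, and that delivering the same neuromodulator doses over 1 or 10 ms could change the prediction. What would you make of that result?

The conductance at 15 minutes reflects receptor phosphorylation and trafficking, driven by cascades that integrate ligand exposure. Each pulse supplies 60 ACh particles, cleared with a time constant of about 167 ms, and 30 adrenergic particles, cleared with one of 2,000 ms. Both far outlast any proposed pulse.

With dose fixed and first-order clearance, integrated exposure is independent of pulse width. Stretching delivery from 1 to 10 ms lowers the ACh peak by roughly 3% and the adrenergic peak by roughly 0.2%. Changing the outcome would require a switch poised almost exactly at threshold, or millisecond coincidence detection, which these slower cascades are unlikely to provide.

Baseline drift could also move conductance without any plasticity, but it would appear in the no-input run too, leaving a difference near zero. It would not explain opposite changes relative to time-matched controls.

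The +60% potentiation and −20% depression therefore stand as the model's predictions, and should be nearly identical with 1 or 10 ms neuromodulator delivery. Any demonstration should preserve dose, using ACh and adrenergic rates of 60 and 30 particles/ms for 1 ms, or 6 and 3 for 10 ms, with calcium and glutamate unchanged.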